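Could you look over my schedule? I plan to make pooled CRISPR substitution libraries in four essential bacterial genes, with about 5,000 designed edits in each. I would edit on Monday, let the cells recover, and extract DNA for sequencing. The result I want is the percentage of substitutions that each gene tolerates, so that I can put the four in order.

Keep that sample, but extend the schedule. Some edits detectable at recovery vanish with further growth, more in some libraries than others, so early percentages run high and your order could change. Passage all four for about 15 more generations, then divide detected edits by designed edits and report each drop. Dropout largely levels off by then for fabZ, lpxC and murA in E. coli SX43 in rich medium; check your timing with intermediate samples. This endpoint is workable, though not shown to be more accurate, and may remove viable slow growers. Base your ranking on it.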